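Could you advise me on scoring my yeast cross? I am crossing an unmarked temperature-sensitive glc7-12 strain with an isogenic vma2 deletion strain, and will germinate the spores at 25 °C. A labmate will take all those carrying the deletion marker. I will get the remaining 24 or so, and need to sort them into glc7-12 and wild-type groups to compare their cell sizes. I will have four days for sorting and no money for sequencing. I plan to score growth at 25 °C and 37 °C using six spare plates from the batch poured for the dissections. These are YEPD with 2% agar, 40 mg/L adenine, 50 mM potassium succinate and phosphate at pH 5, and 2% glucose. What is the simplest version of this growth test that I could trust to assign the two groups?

The obvious test is to call anything that grows at 25 °C but fails at 37 °C glc7-12. I need to ask whether that holds on these particular plates.

Could the vma2 deletion confuse the scoring? Your labmate takes all those spores, and the isogenic background makes other segregating modifiers unlikely. Germination at 25 °C should preserve the mutants, and the adenine, glucose and agar are at ordinary levels with no evident route to rescue.

The buffer gives me more pause. Holding the medium at pH 5 helps vma2 spores grow, but it also adds potassium and osmotic strength. Glc7 affects ion balance and cell wall integrity as well as mitosis, and temperature sensitivity can depend on the medium. A 50 mM buffer is far weaker than the 1 M sorbitol used for osmotic rescue, so I doubt that route. However, that comparison does not exclude an effect of potassium or sustained acidity. There is a risk that mutants would grow at 37 °C and be called wild type.

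Could segregation reveal that? Complete rescue would be obvious, but a few wrong calls among 24 spores would look like chance, and you will mostly lack complete tetrads. Nor can cell size settle doubtful cases, since it is what you want to compare.

Parental controls would expose rescue on the spare plates, but discovering it could consume two or three of your four days. Ordinary YEPD removes the question for the price of a few plates.

I would therefore borrow or pour four plates of unbuffered YEPD. Suspend each segregant to a similar faint turbidity and spot twelve per plate, making matching plates for 25 °C and 37 °C. As the one further precaution, include the glc7-12 parent and a GLC7 VMA2 strain on every plate, since the vma2 parent is an unreliable positive control.

Read them at two days and again at three. Once the controls separate, call growth at both temperatures wild type and growth only at 25 °C mutant, leaving intermediates unassigned. I am fairly confident you will get two clear, roughly equal groups. The buffered plates might work too, but I would not rest the assignments on them.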